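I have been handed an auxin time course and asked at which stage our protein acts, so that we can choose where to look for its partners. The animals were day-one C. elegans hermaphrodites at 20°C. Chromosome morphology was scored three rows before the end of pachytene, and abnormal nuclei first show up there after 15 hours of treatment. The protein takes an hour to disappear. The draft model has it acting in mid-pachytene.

The stage assignment depends on where those nuclei were when they lost the protein, 14 hours before dissection. At an hour per row, I would put them 17 rows from the end, which explains the draft. But that convention averages over prophase and hides a slowdown, from about 1.2 rows per hour early on to 0.79 in mid-pachytene and 0.57 in the last 12 rows.

I need to walk backward at the local speed. Fourteen hours × 0.57 is eight rows, which takes me from row 3 to row 11. I never leave the late region, so I do not need the mid-pachytene rate. Losing the protein around the start of late pachytene is therefore enough to cause the defect, although it could act earlier too.

Row 11 is close to the boundary, and the rates rest on few animals, with the last rows extrapolated. I will photoconvert a three-row Dendra2-H2B band there, in at least five gonads with replicates, and divide its displacement by time after ten hours on auxin. Provisionally, our partner search should include late pachytene.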